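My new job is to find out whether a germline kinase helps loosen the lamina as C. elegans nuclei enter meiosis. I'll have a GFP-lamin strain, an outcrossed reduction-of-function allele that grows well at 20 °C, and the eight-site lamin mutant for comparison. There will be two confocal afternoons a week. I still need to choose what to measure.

The allele leaves some activity behind, so I need to ask how much activity my assay requires. If the response levels off early, most of the enzyme's work can vanish before I see anything. I remember that the receptor US28 can signal strongly even when there is too little to see on a blot, probably because a trace nearly fills the pathway's capacity.

My first instinct would be to strip gonads with detergent and see what stays. But residual phosphorylation could act like that trace of receptor, letting lamin wash away as usual. I would then wrongly exclude the kinase.

Extraction is known to miss partial defects. A two-site lamin mutant looks normal by that test, yet largely lacks the fall in rim-to-interior ratio at meiotic entry. The evidence covers few mutants, but it is enough to make unextracted gonads a measurement in their own right.

I'll prepare each strain both ways. In unextracted gonads I'll take single equatorial planes, starting with sixteen nuclei per zone across four gonads, and calculate (rim − background)/(interior − background). Each gonad then gives one number, its transition-zone mean divided by its mitotic mean. After sizing the experiment from that pilot, I'll test whether the allele lies nearer 1 than wild type does.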